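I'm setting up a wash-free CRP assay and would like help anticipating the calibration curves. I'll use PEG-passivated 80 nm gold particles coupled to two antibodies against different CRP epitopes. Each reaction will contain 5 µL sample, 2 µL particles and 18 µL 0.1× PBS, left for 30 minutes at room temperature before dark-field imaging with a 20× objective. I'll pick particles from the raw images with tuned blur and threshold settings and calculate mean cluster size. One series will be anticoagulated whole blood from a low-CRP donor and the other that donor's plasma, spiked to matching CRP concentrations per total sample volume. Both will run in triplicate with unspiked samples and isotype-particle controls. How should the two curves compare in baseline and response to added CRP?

Let's follow the blood into the tube. Five microlitres brings roughly 25 million red cells, which would overwhelm a dark-field image if they stayed intact. But we add 18 µL of 0.1× PBS, bringing the mixture to roughly 80–100 mOsm. The diluent therefore lyses nearly all the red cells early in the incubation, leaving faint ghosts against which 80 nm gold appears as bright points.

What about the released haemoglobin? We have roughly 30 g/L, which absorbs around 5–10% of green light across a 10–20 µm layer. We would need a much deeper chamber to lose many particles below threshold. Platelets and leukocyte remnants can be picked as clusters, but we can reject the larger objects by size and shape, and the unspiked and isotype samples will reveal the remaining offset. PEG should limit sticking to the lysate.

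Next we ask whether both series offer the same available CRP. Matching spikes per total sample volume removes the haematocrit difference in added CRP, and lysis opens up essentially the whole reaction volume. Plasma contributes nearly twice as much endogenous CRP, which matters only near the bottom of the curve with this donor. CRP can also bind damaged membranes, but that requires calcium, which is diluted here and chelated if we use EDTA or citrate. Substantial loss is unlikely.

We should therefore expect broadly similar curves, with baselines near single-particle size and comparable increases with added CRP. Blood may have a slightly higher, noisier baseline from debris, but its response should remain clear, and any plateau or downturn from antigen excess should occur at similar spikes in both. We should keep the chamber thin, use the same anticoagulant and picking settings, and retain the 0.1× PBS, because the lysis it causes is what makes unseparated blood readable.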